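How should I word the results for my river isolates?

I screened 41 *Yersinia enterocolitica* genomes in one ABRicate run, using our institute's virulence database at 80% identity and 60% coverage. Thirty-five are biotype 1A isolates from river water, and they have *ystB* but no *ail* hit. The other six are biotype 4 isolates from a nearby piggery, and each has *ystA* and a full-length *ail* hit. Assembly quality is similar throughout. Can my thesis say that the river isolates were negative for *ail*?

The usual approach is to read no hit as no gene, and its flaw is that the reference may be too different to match your species' version. With standard VFDB at those thresholds, *ail* can go undetected in all *Y. enterocolitica* carriers, probably for that reason. Hits for other genes, or for *ail* in *Y. pseudotuberculosis*, would not rule this out. An entirely empty column would call for a known carrier of your own species and confirmation by annotation.

Your run, though, found full-length *ail* in all six biotype 4 genomes. They belong to the same species and went through the same database and settings, so they already show that your search works. The river isolates also have the profile expected of biotype 1A.

So yes, report them as negative. You could write: "We detected *ail* in all six biotype 4 isolates and in none of the 35 river isolates." Add the database version and thresholds to your methods. Keep the claim to gene carriage, because lacking *ail* does not prove that a strain cannot cause illness.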